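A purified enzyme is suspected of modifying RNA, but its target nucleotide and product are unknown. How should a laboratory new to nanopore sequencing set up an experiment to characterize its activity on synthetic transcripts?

Compare enzyme-treated and mock-treated RNA by direct RNA sequencing, and identify the product by nucleoside LC-MS.

Transcribe several varied, polyadenylated RNAs of 500 to 1,500 bases, including any suspected natural substrate. Incubate a few micrograms with active enzyme or an inactive control, ideally a catalytic mutant, supplying likely cofactors such as SAM. Prepare at least duplicates.

Use the RNA004 kit and RNA flow cells, practicing on untreated RNA first. Aim for 1,000 reads per transcript, keep the raw files, and basecall identically with Dorado. Align with minimap2 and use Remora to compare currents. Subtract control error rates position by position and see which base dominates the most affected sites. Transcript-wide totals can mislead: with R9.4.1 and Guppy, modified C can raise errors most at U. Check RNA004 with known standards.

Treat each hit as a window of several bases, because modifications disturb neighboring calls, and mutate candidates to locate the target. If nothing appears, try LC-MS on treated tRNA transcripts, since many enzymes require folded substrates.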